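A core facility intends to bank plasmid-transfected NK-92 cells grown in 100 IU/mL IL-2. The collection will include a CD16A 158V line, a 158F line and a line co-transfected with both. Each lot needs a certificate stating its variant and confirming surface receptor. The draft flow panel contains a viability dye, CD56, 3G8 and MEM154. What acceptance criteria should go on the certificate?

Base the certificate's variant entry on sequence. The reason follows from how the panel's signals arise.

Antibody fluorescence is background plus specific binding, and specific binding depends on both the amount of receptor and how well the antibody recognizes it. MEM154 is V-specific, so an F line should read low. To reason backward from a low reading to F, however, V lines must reliably read high. These transfectants fail that condition. Even V cells reach no more than about five or six times the isotype control, and they separate poorly from F cells.

Identity and expression therefore need separate criteria.

1. Sequence the construct or the lot's cDNA across position 158 (176 with the leader peptide).
2. Use deep cDNA sequencing for the co-transfected line, because its two variants may be expressed unequally.
3. Accept the run only if known genotypes give the expected bases and the no-template and no-reverse-transcriptase controls are clean.
4. Require clear 3G8 staining of live cells, since sequence does not measure surface protein. Although 3G8 binds V more strongly, it detects both variants and cannot identify either.
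5. To qualify MEM154 as an optional test, stain sequence-verified V and F lines in your host with titrated MEM154, 3G8 and isotype controls. Compare at similar 3G8 signal, bearing in mind that neither this matching nor a ratio of the two stains is proven to permit typing. Only if the controls separate reproducibly should you use it, and then only for single-variant lines in that host at that expression level.

Why does an antibody that can type fresh donor NK cells struggle here? Most likely the transfectants carry too little receptor. Primary NK cells can stain roughly ten to a hundred times more brightly for CD16.

Certify variant by sequence and surface expression by 3G8, and never accept weak MEM154 staining as proof of F.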